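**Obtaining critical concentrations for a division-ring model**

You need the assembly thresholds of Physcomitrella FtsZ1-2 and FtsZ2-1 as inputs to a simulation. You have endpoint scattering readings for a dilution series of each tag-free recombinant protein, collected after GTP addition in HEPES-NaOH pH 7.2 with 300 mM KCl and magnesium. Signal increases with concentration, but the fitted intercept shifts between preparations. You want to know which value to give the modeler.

**Likely cause:** None of these intercepts is dependable. Both moss isoforms aggregate at neutral pH and elevated KCl, while sodium inhibits their activity. Aggregate scattering also grows with concentration, so averaging more runs will not recover the threshold.

**Remedy:**

1. Prepare fresh protein, keeping it from lysis onward in 25–50 mM glycine-KOH pH 9.5, 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol. Supply 0.5 mM GDP during tag removal.
2. Repeat the series at 25 °C in **sodium-free 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol**, spanning roughly 0.5–10 µM protein.
3. Add 5 mM GTP, follow scattering at 350 nm through the lag to a plateau, and subtract matched readings without GTP.
4. Verify by negative staining that filaments require GTP.
5. Fit the rising region as signal = slope × concentration + intercept. The threshold is −intercept/slope, and should be around 2 µM.

**Caution:** Support for this buffer is limited, so check solubility by spinning an aliquot. Tell the modeler that values obtained at pH 10 may not describe the chloroplast.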